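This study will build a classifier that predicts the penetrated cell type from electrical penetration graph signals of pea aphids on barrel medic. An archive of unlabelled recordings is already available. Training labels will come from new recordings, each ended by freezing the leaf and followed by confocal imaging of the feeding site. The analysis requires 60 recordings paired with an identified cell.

Labels require embedded stylets, which a direct stream of liquid nitrogen tends to pull out by displacing the aphid. We will therefore suspend each aphid below its leaflet and pour onto the opposite face during recording.

Anticipating retention of one third to one half, we will schedule at least 120 to 180 freezes, plus a dissection allowance. Only specimens with uninterrupted waveforms, visible tips and identifiable cells will supply labels. Because the shielding benefit is unquantified and drawn from small aphids on thin melon leaves, a pilot will assess retention and tissue preservation.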